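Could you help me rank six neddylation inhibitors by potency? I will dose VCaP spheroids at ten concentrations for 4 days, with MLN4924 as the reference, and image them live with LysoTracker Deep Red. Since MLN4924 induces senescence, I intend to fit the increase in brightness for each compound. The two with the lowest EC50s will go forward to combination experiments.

Fit a falling curve to total fluorescence per spheroid. Despite the link with senescence, MLN4924 lowers this signal along with ATP in VCaP at 4 days, with the main drop near 500 nM. Low doses can make arrested spheroids look slightly brighter on average, but that impression hasn't been quantified and is no basis for a ranking.

Begin with a single plate carrying all six dose series. After treatment, stain with 20 nM dye for about 8 hours. Export total intensity, mean intensity and area separately, then assay ATP in the wells you imaged.

Divide total signal by ATP for each well and plot that ratio against dose, compound by compound. This matters because your other inhibitors may not behave like the reference, and one that alters lysosomes could land in the wrong position. Where the ratio drifts, use ATP for the comparison and investigate senescence or lysosomal effects.

Where it stays level, normalize total signal to vehicle and fit the EC50, remembering that this potency can reflect arrest as well as killing. Advance the two compounds with the lowest validated EC50s.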